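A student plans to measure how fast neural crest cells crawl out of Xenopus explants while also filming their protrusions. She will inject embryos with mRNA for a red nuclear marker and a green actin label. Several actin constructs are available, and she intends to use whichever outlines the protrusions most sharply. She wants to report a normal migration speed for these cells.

**1. Would sharp protrusions show that her speeds are normal?**

No. Images show how well a probe labels, and any actin-binding probe may alter movement. In Drosophila pupal fat body cells, GMA-GFP and Utrophin-GFP can change speed despite labelling actin well. For frog neural crest, that is a risk to test.

**2. Which construct should she try first?**

She should start with LifeAct-GFP, which can label those fly cells with no detectable effect on speed. It is only a candidate here, because LifeAct perturbs actin in some systems.

**3. How should she decide whether to keep it?**

She should give sibling embryos the nuclear marker with or without LifeAct-GFP, film their explants identically, and track nuclei. Using one mean speed per embryo, she calculates a confidence interval for the difference between groups. If it is too wide to judge, she adds embryos. If speed shifts, she lowers the dose or changes reporter and retests, or uses reporter-free speeds. She should keep the construct only when the interval excludes a bias large enough to matter.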